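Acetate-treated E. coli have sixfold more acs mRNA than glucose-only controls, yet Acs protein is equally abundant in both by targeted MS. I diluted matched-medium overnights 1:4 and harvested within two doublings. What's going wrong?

Most likely, your control inherited Acs from its overnight. Matched media don't prevent this. Glucose cultures excrete acetate and induce acs once the glucose runs out, possibly more strongly than your treated overnight. The mRNA disappears within minutes in fresh glucose, but the stable protein is mainly lost by dilution, so two doublings leave at least a quarter of the starting level, which can hide real induction.

Dilute about 1:1000 and harvest at OD600 around 0.3, well before glucose runs out. Ideally, add a back-dilution to give ten exponential doublings in each medium. The protein ratio should then approach the mRNA ratio. To check quickly, measure Acs in each overnight separately, where higher levels in the glucose culture would support carryover.

If protein still matches after balanced growth, check your peptides for interference or saturation, and avoid the one covering the acetylated K609. Only then would I test translational control with a reporter fusion.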